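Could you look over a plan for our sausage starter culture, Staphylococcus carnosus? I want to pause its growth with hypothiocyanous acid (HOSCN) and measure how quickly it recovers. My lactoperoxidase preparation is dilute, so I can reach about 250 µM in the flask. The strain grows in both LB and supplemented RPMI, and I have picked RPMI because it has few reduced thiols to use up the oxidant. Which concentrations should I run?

Run LB alongside RPMI before committing, because the medium may decide whether your stock is strong enough. Low thiol content does not guarantee stronger inhibition. In the related *S. aureus*, roughly 135–250 µM pauses growth for one to two hours in LB, while 250 µM does little in supplemented RPMI. That ranking rests on one strain, COL, and is unexplained, so your species needs its own titration.

1. Make fresh HOSCN, filter out the enzyme, and measure the concentration. Use this batch for both media.
2. Grow three independent cultures per medium to an OD540 of 0.5, then split them. Hold density constant, since cells can detoxify the oxidant.
3. Add 0, 95, 135, 175, or 250 µM, equalizing volumes with buffer.
4. Read OD for four hours, and select the medium and dose that give a clear pause followed by normal growth.
5. Compare viable counts before treatment and during the pause, because regrowth can conceal killing.

If only one medium shows inhibition, work in that one. If neither does, check the stock before calling the organism tolerant.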